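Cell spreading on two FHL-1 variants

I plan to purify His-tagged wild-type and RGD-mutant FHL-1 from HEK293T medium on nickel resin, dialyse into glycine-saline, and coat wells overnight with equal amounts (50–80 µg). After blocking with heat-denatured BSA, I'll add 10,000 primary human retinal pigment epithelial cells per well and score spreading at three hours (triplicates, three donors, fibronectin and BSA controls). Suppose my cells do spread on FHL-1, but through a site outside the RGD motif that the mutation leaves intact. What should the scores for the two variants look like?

If the cells use a site that the mutation leaves intact, both coatings offer them the same foothold. So imagine that you nevertheless saw a gap and wrongly credited RGD, with fibronectin and BSA behaving perfectly. Those controls cannot see differences between your two protein preparations, which is where I would look.

One candidate is unequal endotoxin, since retinal pigment epithelial cells can respond to it. However, your proteins come from mammalian cells, pass through the same buffers and are used as a coating, with unbound material removed. Endotoxin also mainly drives inflammatory signalling and supplies no adhesive foothold. One preparation would need heavy, selective contamination to change spreading substantially within three hours, which is unlikely.

The other candidate is unequal coating. Here, 50–80 µg is far more than a well can adsorb, so modest concentration errors should barely change the surface density. A small motif substitution is unlikely to alter adsorption much, and glycine is harmless to passive coating because no amine-coupling chemistry is involved.

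You should therefore see about the same spreading on wild-type and mutant FHL-1, with both clearly above BSA in each donor. They may well fall below fibronectin, and the absolute percentages may vary between donors, but the mutant-to-wild-type ratio should stay near one. That would show that the RGD motif is dispensable under these conditions, though it would not locate the other site. A reproducible partial drop would suggest that RGD contributes too, while a fall to BSA levels would contradict your supposition.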